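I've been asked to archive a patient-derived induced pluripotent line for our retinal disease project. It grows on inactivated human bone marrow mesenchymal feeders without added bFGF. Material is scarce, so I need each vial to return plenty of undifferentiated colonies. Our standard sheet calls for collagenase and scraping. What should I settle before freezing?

That harvest could cost me colonies. For H1, H9 and DF19 on adipose feeders without bFGF, Accutase single cells outperform scraped clumps after thawing, and adding bFGF reduces their recovery. My line and feeders fall outside that range, so I'll pilot it.

I'll freeze matched wells both ways, thaw equal fractions in triplicate with and without bFGF, and score undifferentiated, alkaline phosphatase-positive colonies by day 12. I'll omit bFGF only if yield improves without extra differentiation. If single cells give more colonies and no less total area, I'll bank those. Otherwise I'll keep clumps.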